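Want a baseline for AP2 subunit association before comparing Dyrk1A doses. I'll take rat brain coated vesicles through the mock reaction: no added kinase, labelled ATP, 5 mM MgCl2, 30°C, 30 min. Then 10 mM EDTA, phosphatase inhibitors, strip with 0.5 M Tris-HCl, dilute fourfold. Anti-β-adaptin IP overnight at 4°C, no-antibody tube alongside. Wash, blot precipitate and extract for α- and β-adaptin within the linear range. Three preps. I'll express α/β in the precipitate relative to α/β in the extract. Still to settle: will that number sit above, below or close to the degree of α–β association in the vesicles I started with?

It should sit close to the starting association, and near 1 if essentially all the α is bound to β. AP2 is a stable heterotetramer, and 0.5 M Tris releases it from membranes intact. Dilution and an overnight cold IP should preserve it.

Could EDTA split the complex and mimic a kinase effect? That would require Mg2+ to hold α and β together, but the core is joined by extensive protein contacts and is routinely purified in buffers containing chelators. The stop can stay as planned.

Dividing by the extract ratio cancels the two antibodies' different blot sensitivities. I'll subtract any no-antibody background and use the three preps' mean and spread as my Dyrk1A baseline.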